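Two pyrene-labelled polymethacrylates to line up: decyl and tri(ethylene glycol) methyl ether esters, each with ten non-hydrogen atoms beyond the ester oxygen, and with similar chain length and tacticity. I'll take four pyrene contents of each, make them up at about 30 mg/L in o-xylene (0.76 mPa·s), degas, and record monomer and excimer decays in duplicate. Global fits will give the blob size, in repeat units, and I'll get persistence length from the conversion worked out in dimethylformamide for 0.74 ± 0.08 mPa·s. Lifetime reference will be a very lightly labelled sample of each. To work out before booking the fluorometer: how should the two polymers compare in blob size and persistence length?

I'll start with the chains going into solution. Could the ether polymer collapse or aggregate in o-xylene, crowding its pyrenes and inflating the blob? That would require poor solvation, but short methyl-capped oligoethers are generally compatible with aromatic solvents, as are decyl chains. At 30 mg/L, pyrene is only micromolar, so excimer formation between chains should be negligible.

Once excited, each pyrene either finds a partner or decays alone. Degassing removes oxygen quenching, ethers hardly quench pyrene, and my lightly labelled references account for each polymer's natural lifetime. The global fit separates isolated and preassociated labels from those meeting by diffusion.

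Then comes the borrowed conversion. My 0.76 mPa·s sits well within its viscosity range. Solvent differences in lifetime or excimer formation could shift the absolute values somewhat, but should shift both polymers together.

That leaves side-chain crowding, which depends mainly on size. The ether chain is more flexible and slightly less bulky, but with ten atoms each on the same backbone, I expect only a small difference.

I therefore expect similar blob sizes, roughly a couple of dozen repeat units, and similar persistence lengths, of the order of 1 nm, probably agreeing within experimental error. I'd book the fluorometer as planned.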